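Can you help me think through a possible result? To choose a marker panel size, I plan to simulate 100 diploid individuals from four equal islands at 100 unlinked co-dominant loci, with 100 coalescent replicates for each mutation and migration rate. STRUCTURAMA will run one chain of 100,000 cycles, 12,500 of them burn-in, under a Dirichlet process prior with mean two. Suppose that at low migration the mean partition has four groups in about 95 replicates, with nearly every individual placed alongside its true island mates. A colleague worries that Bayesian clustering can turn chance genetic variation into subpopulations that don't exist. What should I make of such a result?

Clustering can create spurious groups, since a Dirichlet process allows extra clusters and sampling noise can make some individuals look alike. Here, however, the true membership is known. Groups formed from chance variation would cut across islands or split off a few individuals. They would essentially never reconstruct four sets of 25 island mates in 95 of 100 independent replicates. The prior mean of two does not favour four groups either, and low migration with 100 unlinked loci should supply ample real signal.

A single chain could also become stuck in a poor partition. That would tend to merge or split islands, so it might explain some of the five or so failures, but it cannot explain the repeated agreement with the truth.

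The result should be read as real recovery of the simulated structure: 100 loci are enough about 95% of the time at those mutation and migration rates. The colleague's concern applies to how often structure is reported when none exists, which a separate panmictic simulation would measure, and it does not undermine this finding. Choosing the smallest adequate panel requires repeating the analysis with fewer loci at the highest migration rate that matters in practice.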